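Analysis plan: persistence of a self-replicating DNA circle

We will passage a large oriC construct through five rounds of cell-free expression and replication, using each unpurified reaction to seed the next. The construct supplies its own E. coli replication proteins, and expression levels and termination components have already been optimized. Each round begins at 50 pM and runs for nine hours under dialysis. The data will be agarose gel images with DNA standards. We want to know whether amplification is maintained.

The primary comparison will be between bulk series with and without 8% (w/v) dextran 200,000, present on both sides of the membrane throughout. Testing plain buffer alone could wrongly suggest that compartments are essential, since faster, smaller circles exploit the shared proteins. Those competitors must first form, probably through breakage and religation, and crowding can suppress their appearance.

Aliquots will be treated with supercoiling and repair enzymes and RNase A before separation on 0.5% agarose. Only the full-length supercoiled band will count toward output, because total DNA would include byproducts. Some linear DNA and signal in the wells will be accepted as normal.

For each round, F will equal output divided by input and will set the next dilution. Cumulative doublings will equal Σ log2(F).

Success will require steady F without accumulating smaller bands. We will judge the dextran effect from round three onward, as earlier lanes may look alike. Final products will be sequenced for origin mutations.

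Conclusions will apply only to the rounds tested. The protective mechanism is unproven, and clean gels cannot exclude rare deletions.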